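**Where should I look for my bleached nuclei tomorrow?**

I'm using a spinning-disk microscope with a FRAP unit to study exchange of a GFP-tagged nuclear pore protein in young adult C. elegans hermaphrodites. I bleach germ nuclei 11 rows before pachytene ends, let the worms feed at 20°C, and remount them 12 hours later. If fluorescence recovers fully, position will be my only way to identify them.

Most people would count forward one row per hour and search just beyond pachytene, which would mean measuring unbleached nuclei. Movement slackens from about 1.2 rows per hour early on to 0.79 in mid-pachytene and 0.57 over the last 12 rows. Your whole path lies in that slowest stretch, so expect 0.57 × 12, or seven rows, of travel. Look about four rows before the end. The speed is approximate, and extrapolated for the final few rows, so verify the destination by photoconverting H2B::Dendra2 at row 11 in identically handled worms.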